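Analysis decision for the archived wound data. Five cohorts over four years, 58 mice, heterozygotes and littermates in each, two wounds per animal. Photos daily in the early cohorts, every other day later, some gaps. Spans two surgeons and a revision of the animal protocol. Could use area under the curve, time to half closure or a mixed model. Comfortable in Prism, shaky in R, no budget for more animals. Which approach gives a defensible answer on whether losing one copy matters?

Use area under the curve, with one value per mouse, and analyse it by two-way ANOVA with genotype and cohort as factors. You can do this in Prism, it tolerates uneven photography, and comparing within cohorts absorbs baseline surgeon and protocol differences wherever those changed between cohorts.

Write down these rules before looking at the genotype results:

- Express each wound as a percentage of its day 0 area, then average the two wounds, since the mouse is your experimental unit.
- Choose a window that every cohort covers, such as days 0 to 10, and use the shared photo days where possible.
- Let the trapezoid rule bridge single interior gaps. Exclude mice missing either end or a long stretch, because a shortened curve gives a falsely small area, and report exclusions by genotype.
- Enter cohorts as rows, genotypes as columns and mice as replicates in a Grouped table. Report the genotype difference with its 95% confidence interval.

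Plot that difference for each cohort too, marking the surgeon and protocol version. Read what the revision changed, because new analgesia, splints or dressings could alter the genotype effect itself, which adjusting for cohort won't fix. If the effect shifts there, report both periods alongside the pooled estimate. The interaction test will be weak, so don't rely on its P value alone.

Look in both versions for bupivacaine at the wound site, which can slow early closure and hide a genotype difference even when both groups get it. Evidence is mixed, so check the first five days or so in cohorts with and without it. If all had it, say so and treat a null result as unresolved.

A mixed model is better if gaps would cost you more than a handful of mice. Prism can fit genotype and time with missing values, but adding cohort and litter properly is worth an hour with a statistician. Keep time to half closure as a descriptive extra, since alternate-day photos make it imprecise.

With about 29 mice per genotype, you have roughly 80% power to detect a difference of 0.75 standard deviations. Decide now what size of effect would matter. A confidence interval that excludes it, in cohorts without local bupivacaine, supports saying one copy is enough for normal closure, while a wider one leaves the question open.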